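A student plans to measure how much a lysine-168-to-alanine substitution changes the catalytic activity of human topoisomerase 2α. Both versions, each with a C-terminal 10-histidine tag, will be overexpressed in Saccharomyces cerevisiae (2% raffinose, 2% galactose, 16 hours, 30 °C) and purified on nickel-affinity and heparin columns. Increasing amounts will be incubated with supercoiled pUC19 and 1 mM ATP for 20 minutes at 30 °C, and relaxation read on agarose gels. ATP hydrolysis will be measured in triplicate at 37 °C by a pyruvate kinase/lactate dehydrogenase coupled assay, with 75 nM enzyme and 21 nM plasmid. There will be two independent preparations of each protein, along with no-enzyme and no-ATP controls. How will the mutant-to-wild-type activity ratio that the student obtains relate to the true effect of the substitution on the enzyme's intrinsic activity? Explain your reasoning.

We are taking a ratio, so let's ask what could affect the two proteins differently. Yeast may phosphorylate the enzyme differently from human cells, but it is a standard host for making active topoisomerase 2α. Most of that phosphorylation lies in the C-terminal tail, which is dispensable for catalysis, while lysine 168 sits in the N-terminal ATP-binding site. Both versions share the host and tag, so we would need a mutant-specific effect of yeast expression to distort the ratio, and we have little reason to expect one.

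Could yeast enzymes supply some of the signal? After overexpression and two columns, we expect little carryover, and the no-ATP control would expose topoisomerase I. Trace ATPases or yeast Top2 would matter mainly if the mutant were nearly dead. Background at 2% of wild type, for illustration, barely changes a twofold effect but caps the measurable loss near fiftyfold.

So we should expect the ratio to reflect the substitution's true effect reasonably well under each assay's conditions, using linear rates and the enzyme amounts needed for equal partial relaxation. The two ratios need not match, since the assays measure different steps at different temperatures. If mutant activity approaches background, we report it as an upper limit.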